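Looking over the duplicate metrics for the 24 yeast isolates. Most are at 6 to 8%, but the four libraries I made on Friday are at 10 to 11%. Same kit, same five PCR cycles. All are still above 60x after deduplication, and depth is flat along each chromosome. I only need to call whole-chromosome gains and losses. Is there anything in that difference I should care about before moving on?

No, you can move on with all 24. Duplicate rates of 10 to 11% are unremarkable, and 60x after deduplication is far more than you need for whole-chromosome calls. Friday's libraries may have had slightly less input, lost a little more in cleanup or been sequenced more deeply, but with flat coverage none of that calls for remaking them.

For the calls, I'd treat every isolate the same way:

1. Calculate depth in 5 to 10 kb windows with mosdepth, excluding duplicates and reads below mapping quality 20. Leave out mitochondrial DNA, rDNA, transposons and subtelomeres, since their copy numbers vary independently of the chromosomes.

2. Take the median for each chromosome and divide by the median of those chromosome values, so that one large aneuploid chromosome doesn't shift the baseline.

3. Compare the ratios with the steps expected for the ploidy. In a diploid, a loss gives about 0.5 and a gain about 1.5, while a gain in a haploid gives about 2. I'd look at anything outside roughly 0.85 to 1.15, as intermediate values can mean a mixed culture or higher ploidy.

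4. Plot isolates against chromosomes as a heatmap, which should make the events obvious. If the smallest chromosomes sit slightly off in nearly every isolate, divide each by its median across isolates.

Depth only gives relative copy number, so if the ploidy is unknown and the isolates are heterozygous, allele fractions are a useful companion. A trisomic chromosome has peaks near one third and two thirds instead of one half.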